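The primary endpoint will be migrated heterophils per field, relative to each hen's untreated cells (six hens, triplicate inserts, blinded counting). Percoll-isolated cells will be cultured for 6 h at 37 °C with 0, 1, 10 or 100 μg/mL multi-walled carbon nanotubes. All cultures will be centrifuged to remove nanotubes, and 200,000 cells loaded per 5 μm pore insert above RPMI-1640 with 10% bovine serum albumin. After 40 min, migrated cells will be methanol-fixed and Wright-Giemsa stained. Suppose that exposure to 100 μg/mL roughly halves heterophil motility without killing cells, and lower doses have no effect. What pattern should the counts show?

Counts should stay near each hen's untreated value at 1 and 10 μg/mL and fall to roughly half at 100 μg/mL, giving ratios of about 1, 1 and 0.5. Equal numbers of cells are loaded and they remain alive, so over a short 40 min assay, slower movement should mean fewer cells crossing the membrane. The fall need not be exactly twofold, because crossing is not strictly proportional to speed.

Centrifugation could stress or activate heterophils, but the untreated cultures receive the same spin, so any general effect is included in the value used for normalisation. To create or erase this pattern, it would have to affect the top dose very differently from the rest. That is unlikely for a routine pelleting step that these cells already tolerate during isolation.

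Triplicate inserts will be averaged, and doses will be compared within birds, with the six hens as independent replicates. A consistent drop confined to 100 μg/mL will be read as impaired migration at that dose, with no detectable effect at the lower two.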